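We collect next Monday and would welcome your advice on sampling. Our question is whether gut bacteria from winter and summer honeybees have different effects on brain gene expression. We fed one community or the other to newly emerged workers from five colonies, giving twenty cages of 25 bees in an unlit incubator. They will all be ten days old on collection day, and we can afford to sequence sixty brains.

Workers of the same age become a mixture of nurse-like and forager-like bees by day 8, even in an unlit cage. Roughly ten times as many brain genes can track that state as track microbiota, so sixty unclassified brains could give a misleading answer. Above all, delay choosing them until you have each bee's cuticular hydrocarbon profile.

1. On Monday, take perhaps ten bees at random per cage. Also catch returning pollen foragers and nurses with pollen-filled guts from your five colonies.
2. Weigh bodies and guts. As you remove and freeze each brain, have someone blind to treatment rate the hypopharyngeal glands from 1 (degenerated) to 5 (fully developed).
3. Put each gutted thorax and abdomen at −80°C. Do not rinse or grind them.
4. Give each a ten-minute hexane extraction, concentrate to about 100 µL, and run GC–MS with both communities equally represented in every run.
5. Remove failed extractions, non-hydrocarbon peaks, compounds always under 0.1%, and those detected in less than half the samples of each treatment. Divide peak areas by the bee's hydrocarbon total.
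6. Cluster with Euclidean distances and Ward's criterion, reading the states from where your hive bees land. Look for separation in a Bray–Curtis ordination and for lighter, smaller-glanded forager-like bees. Allow intermediates.
7. Tabulate states by cage and community. Using all collected cage bees, fit a binomial mixed model of state on community, with cage nested in colony as random effects.
8. Follow a rule written beforehand. If community affects state, select randomly and report both adjusted and unadjusted results, since matching would erase some real effect. Otherwise, balance states between communities, or use only the commoner state if the other is scarce.
9. Fit expression ~ community + state + batch with the same random effects. Use a hypergeometric test to see whether community and state genes overlap beyond chance.

The advantage of matching and adjusting rests on inference, so examine how much your conclusions move when the state term is omitted.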